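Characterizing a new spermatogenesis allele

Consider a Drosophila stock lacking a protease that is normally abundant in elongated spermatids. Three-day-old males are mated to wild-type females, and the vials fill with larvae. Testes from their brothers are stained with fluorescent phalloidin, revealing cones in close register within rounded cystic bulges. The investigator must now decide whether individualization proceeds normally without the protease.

A verdict of "normal" at this point could overlook complete failure in roughly half the cysts. Cones can migrate without enclosing anything, and the remaining cysts sustain fertility. How commonly this happens is unknown. Before deciding, examine mature cysts from several males by transmission electron microscopy, recognizing them by their central location and dense major mitochondrial derivatives. Assess whether all 64 spermatids have separate membranes. Then assess retained cytoplasm, which can persist despite enclosure. Both results must agree with matched controls within a previously chosen tolerance.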